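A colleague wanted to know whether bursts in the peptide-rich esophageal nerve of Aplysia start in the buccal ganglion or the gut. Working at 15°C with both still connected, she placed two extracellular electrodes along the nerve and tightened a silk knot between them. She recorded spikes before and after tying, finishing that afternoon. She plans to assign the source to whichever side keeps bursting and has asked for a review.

Her same-day reading is sound. Had she been locating cell bodies by peptide staining, she would have needed to keep the animal for three days and look for fading in the disconnected segment, since stored peptide lingers and buildup may never show. But she recorded spikes, and a tight knot blocks their conduction immediately. Nothing needs to degenerate first.

She should proceed as planned, excluding the brief injury discharge and comparing each electrode with its own baseline. Bursts that persist on only one side originate on that side.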